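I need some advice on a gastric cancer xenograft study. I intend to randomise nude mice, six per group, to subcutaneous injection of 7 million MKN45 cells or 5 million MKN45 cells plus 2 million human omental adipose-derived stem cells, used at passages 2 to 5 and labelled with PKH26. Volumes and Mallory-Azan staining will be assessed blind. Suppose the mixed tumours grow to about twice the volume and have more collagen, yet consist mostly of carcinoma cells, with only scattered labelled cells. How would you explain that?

Tumour volume counts carcinoma, stroma, matrix and fluid together, so the question is what supplies the extra bulk.

Matching total cell numbers means that different intrinsic growth rates could affect size without any interaction. However, the mixed inoculum has about 29% fewer MKN45 cells, and ASCs expand far less than carcinoma cells in mice. With no interaction, you would expect tumours roughly 70% of control size, or at most similar. To double the volume independently, ASCs and their matrix would have to make up nearly two thirds of the mass, which your histology contradicts.

PKH26 dilutes with division and can transfer to host cells, so scattered labelling is a poor count of surviving ASCs. Still, the predominance of carcinoma rules out a large hidden stromal mass, and the additional collagen is unlikely to account for the doubling.

The likeliest explanation is that the ASCs promoted MKN45 establishment or growth and encouraged a more fibrous stroma, yielding more carcinoma from fewer starting cells. Paracrine signals, better vascularisation or improved early survival could each do this without many ASCs persisting. These data would not distinguish those mechanisms, or show whether the collagen came from ASCs or recruited mouse fibroblasts.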